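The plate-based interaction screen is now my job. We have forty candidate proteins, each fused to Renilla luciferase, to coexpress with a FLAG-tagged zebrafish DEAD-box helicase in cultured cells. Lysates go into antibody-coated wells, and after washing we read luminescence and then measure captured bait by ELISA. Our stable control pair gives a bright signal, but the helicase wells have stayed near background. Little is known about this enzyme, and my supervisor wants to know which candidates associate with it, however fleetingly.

A luminometer sees only what survives the washes, just as a blot does. If this helicase finishes its ATP cycle in the lysate, a real partner may be gone before I read the plate.

I could reclone the bait with the motif II E→Q change, but then dark wells would be just as ambiguous. What traps one helicase's complex can loosen another's protein contacts, even with RNA still clamped. I'll keep the full-length wild type and try to stop it when the cells break.

First, I'll prepare 30 mM HEPES-KOH at pH 7.3 with 150 mM potassium acetate, 5 mM dithiothreitol, 0.1% NP-40 and protease inhibitors. One portion gets 1 mM EDTA and no magnesium or ATP, which should block hydrolysis. A second gets 5 mM magnesium acetate. A third gets that magnesium plus AMP-PNP. Our control pair will show whether the antibody coating and reporter tolerate all three, especially the reductant.

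Next, I'll lyse matched cells directly in each buffer, capture for one hour at 4°C, and wash each well three times with its own buffer. Every candidate needs corresponding wells without bait.

Then I'll divide luminescence by captured bait and judge enrichment against the background from those control wells. Support for EDTA comes from only a little immunoprecipitation work, so I'll try a few likely candidates before filling plates.

For the full screen, I'll keep the better nucleotide-free buffer and the AMP-PNP buffer. This is the wrong place to save wells, since one candidate may require nucleotide while its neighbor is expelled by it. Candidates whose complexes depend on divalent metals will stay in magnesium, and any later unwinding assay will need it restored.

Finally, I'll follow up bright wells with reciprocal immunoprecipitations of the endogenous proteins and binding tests using purified helicase. I'd switch to a mutant only if it retained more partner per unit of bait on the same plate.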